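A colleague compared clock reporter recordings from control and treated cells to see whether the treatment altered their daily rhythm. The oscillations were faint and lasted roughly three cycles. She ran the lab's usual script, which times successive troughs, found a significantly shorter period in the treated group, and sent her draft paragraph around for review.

Repeat the group comparison using peaks, rising mean-crossings, falling mean-crossings, and a damped cosine fit before writing "shorter." Use the same hours of data, test each separately, and show the results beside the trough result without averaging them. Faint cycles can distort as they fade, shifting these features unequally, so identical recordings can yield significant effects of opposite sign. Her p-value does not rule that out. The claim stands if the directions match and becomes tentative if only troughs show it. If significant results conflict, she should report that the direction remains undetermined.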